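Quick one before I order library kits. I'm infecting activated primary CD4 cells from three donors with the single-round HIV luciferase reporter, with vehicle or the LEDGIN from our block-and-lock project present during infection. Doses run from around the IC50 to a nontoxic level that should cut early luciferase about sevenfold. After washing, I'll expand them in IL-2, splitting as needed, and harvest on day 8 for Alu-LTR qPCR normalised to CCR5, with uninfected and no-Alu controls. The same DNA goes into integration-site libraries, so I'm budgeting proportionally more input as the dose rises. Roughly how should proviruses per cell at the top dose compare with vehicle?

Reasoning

My first instinct is about one seventh of vehicle, since a LEDGIN present during infection inhibits integration. But luciferase measures expression as well as copy number, and these compounds redirect the remaining integrations toward quieter sites. The initial drop in proviruses could therefore already be smaller than sevenfold.

Next come eight days of growth. The vehicle cultures start with more proviruses, and a larger share are strongly expressed. A single-round reporter cannot spread, but the usual backbones still make viral proteins that can slow or kill activated T cells. Deleting Vpr would soften that without necessarily removing it. As uninfected and silently infected cells multiply, each split carries forward relatively fewer high expressers. Vehicle should thus lose proviruses per cell faster than the top dose, and normalising to CCR5 won't correct this because it counts whichever cells remain. A minimal vector lacking viral genes would be much less affected.

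Could the measurement distort things too? Unintegrated DNA is diluted by division and checked by the no-Alu control, so it worries me little. Drug toxicity is excluded at these doses, and effects on progeny virions are irrelevant without a second round. Retargeting away from Alu-rich regions could undercount treated proviruses, which would widen the apparent gap, though I doubt it would cancel both effects above.

I therefore expect the top dose to be much closer to vehicle than luciferase suggests, perhaps only two- to threefold lower, and possibly about equal. I am fairly confident of the narrowing, but much less sure of its size. I would not scale input proportionally with dose. I would set it from each sample's day 8 qPCR, keeping spare DNA, and freeze an aliquot around day 3 to distinguish initial integration from later selection.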